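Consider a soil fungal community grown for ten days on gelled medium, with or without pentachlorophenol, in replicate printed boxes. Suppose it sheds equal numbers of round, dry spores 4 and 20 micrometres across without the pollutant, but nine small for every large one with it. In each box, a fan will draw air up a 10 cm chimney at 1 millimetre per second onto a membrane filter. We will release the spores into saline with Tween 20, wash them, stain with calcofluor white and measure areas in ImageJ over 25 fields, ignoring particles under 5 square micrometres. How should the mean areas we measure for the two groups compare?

Our upward airflow of 1 millimetre per second has to outrun the spores' settling. Assuming roughly the density of water, Stokes' law gives about 0.5 millimetres per second for the small spores and 12 for the large ones. Even in the faster air at the chimney's centre, only the small ones will rise to the filter.

We should therefore measure nearly the same mean area in both groups, about 13 square micrometres, although the true means are about 163 without pentachlorophenol and 43 with it. To see that difference, we would need an updraught of at least several centimetres per second, or to collect shed spores directly beside the culture.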